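Blood is centrifuged to clear out platelets before the plasma lipid sphingosine 1-phosphate is measured. A moderate spin removes most of that contaminating source. Spin longer and harder, however, and the reading creeps back up, possibly because squeezed red cells release their own supply.

Now consider grinding dried root in a chilled mill with a magnetically driven striker. The top speed can leave coarser powder than a middling one, perhaps because the field reverses before each stroke is complete. The mechanisms differ, but in both cases the best setting lies short of the maximum.

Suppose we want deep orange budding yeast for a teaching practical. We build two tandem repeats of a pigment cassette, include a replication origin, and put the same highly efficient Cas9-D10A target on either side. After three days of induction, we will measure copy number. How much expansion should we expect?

Notice that we have turned everything up without sampling the middle. That is where extrapolation fails, since extra force can begin undoing useful work. Nicking is our spin or striker speed, and repeat gain is our clean plasma or fine powder. Expect less than double the effect of one nick, and possibly no expansion, which could make us discard a good cassette. Coincident breaks may hinder repair, but nobody has established that.

Unlike those machines, our system has two dials, and the few pairs examined favour lowering just one. Keep the strong target on one flank. Give the other a different target, with roughly a third to half the activity, and express both guides. Because position changes strength, measure each alone in the finished cassette, alongside the pair and a no-guide control.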